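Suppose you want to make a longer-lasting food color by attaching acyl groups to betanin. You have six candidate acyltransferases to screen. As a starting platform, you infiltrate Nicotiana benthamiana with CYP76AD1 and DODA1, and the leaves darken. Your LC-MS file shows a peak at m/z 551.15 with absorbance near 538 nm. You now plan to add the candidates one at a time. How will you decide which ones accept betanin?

First ask whether you are offering them any betanin. In these leaves, you should expect mostly gomphrenin I. Your two genes get as far as betanidin, which is unstable, and the plant decides where the glucose goes. Betanin needs it at position 5, but this host appears to favor position 6, perhaps through an enzyme that normally handles flavonols. A perfectly good candidate could fail your screen for lack of substrate.

Doesn't the mass protect you? No, because both isomers give 551, both lose glucose to give 389, and both absorb near 538 nm. You have to separate them.

So get two standards, betanin and gomphrenin I. Globe amaranth flowers are a source of the latter, and beetroot extract shows you where betanin and isobetanin run. Next, prepare untreated leaves, leaves with your two genes, and leaves that also receive a betanidin or cyclo-DOPA 5-O-glucosyltransferase. Harvest several of each on different days, because the mixture varies.

Grind the tissue frozen. For every milligram, add 10 microliters of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid, and keep it on ice. Use a C18 column with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and make sure the standards come apart.

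Plot 551.1 and 389.1, remembering that 389 directly under a 551 peak is probably a fragment. Follow yellow vulgaxanthin I at 340.1 and 470 nm. Now compare retention times, and spike with one standard at a time. The right one gives you a taller, unsplit peak.

Do perform that check, because the evidence for gomphrenin I is slim and the responsible enzyme remains unidentified. Then build your screen on the three-gene combination, once you have seen that it supplies betanin and essentially no gomphrenin I.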